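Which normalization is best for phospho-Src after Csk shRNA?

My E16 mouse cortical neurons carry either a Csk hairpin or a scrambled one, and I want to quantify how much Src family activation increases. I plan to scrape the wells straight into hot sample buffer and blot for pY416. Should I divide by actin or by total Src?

Either could miss the effect, because activation near the plasma membrane is probably diluted by unresponsive kinase elsewhere. Tag the living neurons with cold sulfo-NHS-biotin first, then quench. Use Triton lysis buffer with phosphatase inhibitors, since hot SDS breaks the associations that let untagged kinases accompany tagged surface proteins. Retain input and perform a streptavidin pull-down. Your measure is pull-down pY416 over input pY416, compared between paired knockdown and scrambled cultures. Validation is limited, so pilot it and inspect both signals, looking for a stronger pull-down band alongside stable input.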